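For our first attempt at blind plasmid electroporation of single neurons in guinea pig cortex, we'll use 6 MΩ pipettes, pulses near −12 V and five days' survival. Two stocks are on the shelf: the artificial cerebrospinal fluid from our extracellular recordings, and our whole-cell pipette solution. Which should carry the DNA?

Your tip is positioned as for extracellular recording, but the pulses connect its contents with the cytoplasm. Whenever that boundary opens, fluid matched to the exterior may disturb the ions inside.

Your first stock is such a fluid. In mice, it finds cortical cells perfectly well and leaves them unlabelled, although sodium's role is unproven. Guinea pigs might share the problem, and reassuring contacts would keep you repeating a doomed procedure.

Choose the whole-cell solution, provided it's based on potassium gluconate, which works in mice. Aim for 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Stop moving when resistance gains 8–10%, and make silent cells spike before delivering DNA. Examine two or three brains for labelling before scaling up.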